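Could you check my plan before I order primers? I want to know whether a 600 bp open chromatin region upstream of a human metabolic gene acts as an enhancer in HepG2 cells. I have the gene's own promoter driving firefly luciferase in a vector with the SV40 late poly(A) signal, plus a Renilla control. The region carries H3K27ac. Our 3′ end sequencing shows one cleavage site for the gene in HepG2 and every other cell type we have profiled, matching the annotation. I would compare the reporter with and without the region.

A hasty comparison could mistake unequal plasmid delivery for enhancer activity, so match molar amounts and normalize to Renilla. Otherwise, your design is right.

The vector's poly(A) signal becomes a concern when a gene makes alternative 3′UTRs using a weak proximal site. An enhancer can then increase mature mRNA by improving cleavage there, which the already efficient SV40 signal would conceal. Your gene ends at one site everywhere you have looked. It has no underused proximal site to recruit, so go ahead with the standard pair.

1. Clone the region into the promoter vector, leaving everything else identical.
2. Transfect equimolar reporters with a fixed amount of Renilla plasmid, and equalize total DNA with carrier.
3. Include a promoterless vector and an enhancer known to work in HepG2 as controls.
4. Calculate firefly/Renilla for each well, then divide the value with the region by the value without it.
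5. Repeat in at least three independent transfections.

Read a reproducible increase as transcriptional enhancement. If the signal is flat and the positive control works, report no detected enhancement in these cells.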